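How can something that works score no better than its control? An antiviral coating can, when judged against bare stainless steel. During long wet contact, the steel itself can sharply reduce the recovery of some viruses, leaving the coating little to improve on.

So can a weak bacterial promoter, a DNA sequence that switches on a gene. A reporter with no inserted DNA can, for unknown reasons, read above the insert's true background, so real activity merely draws level. Both references already lean towards the effect being sought.

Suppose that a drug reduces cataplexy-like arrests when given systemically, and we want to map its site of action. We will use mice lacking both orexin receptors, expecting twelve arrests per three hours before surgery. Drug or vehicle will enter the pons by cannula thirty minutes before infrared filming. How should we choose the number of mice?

Like the steel and the empty reporter, the vehicle session may imitate success. If delivery removes the arrests, we could wrongly exclude the pons. Yet vehicle must stay, since drug sessions involve the same procedure.

Limited evidence indicates that pontine cannulation plus vehicle cuts arrests by about 95%, probably through stress, whereas intraperitoneal saline spares them. Budget for 0.6 per session. Large increases would show, but detecting a halving takes roughly 82 mice in a crossover. Record pilot animals before surgery, after recovery and after vehicle, and calculate numbers from that last count.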